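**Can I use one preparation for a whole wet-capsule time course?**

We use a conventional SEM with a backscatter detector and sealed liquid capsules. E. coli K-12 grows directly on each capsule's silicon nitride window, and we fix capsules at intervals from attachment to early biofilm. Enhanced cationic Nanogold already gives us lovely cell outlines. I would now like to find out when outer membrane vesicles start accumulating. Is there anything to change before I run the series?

**Best answer:** Yes, stain the lipid as well. Like atmospheric SEM, your setup relies on heavy metal to make objects stand out in water behind a window. A gold coat that outlines a whole bacterium can leave a vesicle barely visible, so accumulation could seem late or absent.

Check that your capsules tolerate the reagents. After enhancement, rinse with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Then run this modified NCMIR stain in a fume hood, with water washes after each treatment:

1. Incubate for 20 minutes in that buffer plus 2% osmium tetroxide and 1.5% potassium ferricyanide.
2. Switch to filtered 1% thiocarbohydrazide for 20 minutes.
3. Give 30 minutes in 2% aqueous osmium tetroxide.
4. Hold overnight at 4 °C in 2% uranyl acetate.
5. Finish with 2 minutes in 0.4% lead citrate.

Image in about 10 mg/mL glucose, and treat every time point identically. This advice rests on qualitative evidence from a single species, so first try purified vesicles in your capsules with and without the extra stain. Include a medium-only capsule to recognize precipitates.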